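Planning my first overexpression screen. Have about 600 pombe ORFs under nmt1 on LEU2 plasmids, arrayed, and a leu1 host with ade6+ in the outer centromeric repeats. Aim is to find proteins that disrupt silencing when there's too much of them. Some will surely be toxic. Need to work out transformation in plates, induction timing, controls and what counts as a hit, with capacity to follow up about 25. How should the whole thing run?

I'd transform with nmt1 repressed, then score growth and colour with and without thiamine. Pilot one plate first, and check that the endogenous ade6 is mutant.

1. Transform by lithium acetate/PEG in 96-well plates, using 0.5 to 1 µg plasmid per well. Select on PMG without leucine, with adenine and 15 µM thiamine.
2. Keep four transformants per ORF, since copy number varies. Include scattered empty vectors on every plate, plus clr4Δ and a mild mutant such as sir2Δ carrying empty vector.
3. Induce by pinning twice on thiamine-free medium, 24 hours each at 30°C. Expression takes about 16 to 20 hours. Avoid yeast extract, which contains thiamine.
4. Pin onto low (10 mg/L), zero and full adenine, each with and without thiamine, always omitting leucine. Photograph after four to five days, once the mild control separates from wild type.
5. Call hits when three of four transformants show strong or intermediate growth without adenine, only when induced. Normalise to full-adenine growth to allow for toxicity. Don't require a colour change or save places for pink colonies, which can be pale for reasons unrelated to silencing, including sickness.
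6. Retest toxic ORFs under nmt41 or nmt81.
7. Sequence and retransform the best 50, then take 25 into RT-qPCR for ade6 and dg/dh, followed by H3K9me2 ChIP for the strongest.

Growth's advantage over colour is less certain with overexpression, so check both against your RT-qPCR results. An overnight chill at 4°C deepens the red before imaging.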